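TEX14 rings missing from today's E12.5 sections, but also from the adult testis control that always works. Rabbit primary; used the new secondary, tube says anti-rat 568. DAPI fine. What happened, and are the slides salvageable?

The secondary is the wrong species. Anti-rat won't meaningfully detect a rabbit primary, which explains why the testis control failed too. The slides are very likely salvageable, because the TEX14 antibody should still be bound.

Soak the coverslips off in PBS, letting them slide away without prying. Peel off any nail polish first, and allow a few hours or overnight for hard-set mountant. Wash three times for five minutes, block for 30 minutes, then apply anti-rabbit 568 at your usual dilution, or 1:500, for an hour at room temperature in the dark. Wash, refresh the DAPI and remount, keeping the sections wet throughout.

If your panel includes a rat primary such as TRA98, the anti-rat will have labeled it in 568, so put the anti-rabbit in a free channel such as 647. Otherwise, there's no need to strip anything.

Try the testis slide first, keeping the others dark at 4°C. If its rings return, do the rest. If they're weak or absent, reapply the TEX14 primary overnight at 4°C and repeat the secondary, with a fresh testis section alongside. Rings on only the fresh section would mean it's time to stain new ovary sections.

It's worth writing RAT in full on that tube's cap, since rat and rabbit are easily confused when abbreviated.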